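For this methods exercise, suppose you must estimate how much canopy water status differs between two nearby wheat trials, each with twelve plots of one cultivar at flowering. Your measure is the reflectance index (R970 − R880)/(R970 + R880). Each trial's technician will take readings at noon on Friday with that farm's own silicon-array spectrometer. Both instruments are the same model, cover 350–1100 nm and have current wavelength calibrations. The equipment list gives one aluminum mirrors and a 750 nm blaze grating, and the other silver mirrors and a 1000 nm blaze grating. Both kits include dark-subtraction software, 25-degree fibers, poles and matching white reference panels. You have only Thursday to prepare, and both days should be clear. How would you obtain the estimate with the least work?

The easiest route is to let each technician reference the panel, measure twelve plots and compare means. Yet instrument and trial would coincide completely, so an instrument offset would look exactly like a water difference, however many plots were read. Is an offset plausible?

Different mirrors and blazes change throughput, but that is multiplicative and cancels against the white panel. Dark signal is subtracted, wavelengths are calibrated, and the viewing optics match. Those differences do not worry me much.

Light arriving at the wrong pixel would not cancel. A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm. The list mentions no order-sorting filter, and silicon responds weakly near 970 nm. A 1000 nm blaze is also efficient near 500 nm in second order, whereas a 750 nm blaze favors about 375 nm, so the instruments could leak quite differently. The panel is bright in blue light while wheat is dark, which means the leak contaminates the reference proportionally much more than the canopy.

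If it supplied just 2% of the panel signal at 970 nm, reflectance there would read nearly 2% low, shifting the index by about 0.01. That is comparable to the water-related differences I would expect. Filters may be fitted, so this remains a risk, but comparing white panels would not test it, since both instruments would read them correctly by construction.

Sharing one spectrometer on Friday would remove the offset, but would sacrifice simultaneous readings while sun angle and water status change. The farms are close and Thursday should be clear, so a brief comparison on real wheat is cheap.

I would bring both kits together around Thursday noon and read the same dozen canopy spots, spanning denser and thinner growth, with matched geometry and each kit's own panel. Friday then proceeds as scheduled. My estimate is Friday's difference between trial means minus Thursday's paired instrument difference, with the uncertainty of that correction included.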